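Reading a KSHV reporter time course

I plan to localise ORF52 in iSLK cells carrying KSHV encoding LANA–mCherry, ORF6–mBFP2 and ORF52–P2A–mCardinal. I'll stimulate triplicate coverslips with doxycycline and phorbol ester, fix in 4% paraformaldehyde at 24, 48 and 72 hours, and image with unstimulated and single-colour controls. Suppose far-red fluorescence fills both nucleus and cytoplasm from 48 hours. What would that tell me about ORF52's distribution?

Let's follow the far-red signal from the gene to the image. Once the cells enter the late lytic phase, we get a message encoding ORF52, P2A and mCardinal. The ribosome makes ORF52 and reaches the end of P2A, where it skips formation of a glycine-proline peptide bond. ORF52 leaves with a short P2A tail, and mCardinal is made as a separate protein. So we have to ask whether the fluorophore is still attached to the protein we want to locate, and here it is separated by design.

Now we follow the two products. ORF52, a tegument protein, goes wherever its binding partners and virion assembly take it, but it carries no fluorophore. Free mCardinal, at roughly 27 kDa, matures and diffuses through the nuclear pores, filling both nucleus and cytoplasm. Paraformaldehyde fixes it there, and that is what the camera records. We would see much the same picture whether ORF52 were cytoplasmic, nuclear or confined to assembly sites.

Could some unskipped fusion rescue the measurement? We would need it to supply a large share of the fluorescence, but P2A is usually efficient, leaving roughly a tenth or less joined. That minority would be hard to distinguish against the free pool. Our unstimulated and single-colour controls can show that the signal is induced and really comes from mCardinal, but they cannot show what it is attached to.

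We therefore learn that these cells have expressed the ORF52 reporter by 48 hours, consistent with late lytic progression, and essentially nothing about ORF52's distribution. To localise it, we should stain with a validated anti-ORF52 antibody, or an anti-2A antibody against the retained tail, using a spare channel such as green. A direct fusion without P2A would also work, provided we check that it stays intact and supports virion production.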